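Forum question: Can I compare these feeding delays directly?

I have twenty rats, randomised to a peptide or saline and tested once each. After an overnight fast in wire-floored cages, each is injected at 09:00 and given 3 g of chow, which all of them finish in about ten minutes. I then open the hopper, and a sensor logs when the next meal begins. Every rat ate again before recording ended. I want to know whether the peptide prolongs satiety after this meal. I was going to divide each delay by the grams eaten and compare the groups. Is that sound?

Best answer: Rats with free access to food often start a meal while some of the previous one is still in the gut. In a continuous record, the size of a meal is therefore a poor guide to how full the animal is afterwards. Dividing by it also mixes baseline waiting time with the delay due to food, which flatters small meals. For those records, you would carry earlier meals forward with a square-root emptying model and regress each interval on estimated fullness.

Your rats, however, were fasted overnight and all ate the same 3 g. There is essentially nothing to carry forward, so a fullness model would give every rat about the same value. Your ratio is simply the delay divided by three, and it gives the same group comparison as the delay itself. Go ahead as planned.

1. Measure each delay from the end of the test meal to the start of the next, using one definition of a meal for both groups.
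2. Divide by 3 g if you want minutes per gram, and report the plain minutes too.
3. Plot the value for every rat, since waiting times can be widely scattered.
4. Compare the groups with Welch's t-test, taking logarithms first if the delays are strongly skewed.
5. Report the difference with its confidence interval, or the ratio of geometric means if you took logarithms.

Your conclusion will apply to a 3 g meal after a fast, and freely fed rats may behave differently. With one portion size, you cannot tell whether the peptide adds a fixed wait or extra delay per gram. You would also need to measure emptying to know whether it keeps food in the gut for longer. Neither point prevents you from answering your question, which is whether treated rats wait longer after this meal.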